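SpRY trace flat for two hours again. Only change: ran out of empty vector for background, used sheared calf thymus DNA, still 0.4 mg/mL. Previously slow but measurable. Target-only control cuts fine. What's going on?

The calf thymus DNA is most likely a much stronger competitor, even at the same mass. SpRY has almost no PAM requirement, so it binds and lingers on DNA everywhere, and sheared genomic DNA can easily push an already slow reaction below detection. Why it competes so much better than vector is unsettled, but it has far more sequence diversity and many ragged ends.

Less likely, the new stock brought in EDTA or another inhibitor, which your target-only control wouldn't reveal. Check what it's dissolved in and how that compares with your magnesium.

Run calf thymus DNA at 0, 0.01, 0.04, 0.1 and 0.4 mg/mL, plus 0.4 mg/mL after ethanol precipitation and resuspension in Tris, and another tube with 5 mM extra magnesium. Rescue by cleanup or magnesium points to the stock solution. If only dilution helps, it's competition. Load the guide before SpRY meets any DNA, and if traces stay flat, lower the dose further before trying an overnight time point. If your readout is fluorescence, check one endpoint on a gel as well.

To continue the existing series, prep more of the same empty vector, because the two backgrounds aren't interchangeable by mass. If you need to use calf thymus DNA, choose a concentration that gives a measurable rate, or raise the SpRY complex concentration, and rerun your comparisons under those conditions. Keep early time points and report the fraction cleaved as well as the rate. Even wild-type Cas9 can rise quickly to a low plateau in sheared genomic DNA, which normalizing to the endpoint would hide.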